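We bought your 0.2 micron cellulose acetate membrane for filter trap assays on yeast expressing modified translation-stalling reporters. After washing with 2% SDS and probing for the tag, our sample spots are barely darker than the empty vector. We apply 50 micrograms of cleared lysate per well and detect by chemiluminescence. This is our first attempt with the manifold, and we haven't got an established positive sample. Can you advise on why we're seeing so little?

The likeliest reason is that your samples contain little SDS-resistant aggregate. Cellulose acetate binds very little protein, so soluble reporter washes through, and yeast with active Ltn1 usually destroys stalled chains before they aggregate. Modified reporters may also express poorly. Without a positive sample, though, you can't yet separate this from a technical problem.

First, run a western of total lysate, cleared lysate and pellet, keeping the stacking gel and including a no-stall reporter. Also dot some lysate directly onto nitrocellulose. If even the no-stall reporter is faint, check the antibody against a known tagged protein, then address expression or reporter stability. If you're using lysine-free GFP to evade Ltn1, it accumulates poorly and may give no detectable aggregates. Try lysine-free Protein A ZZ stalled on a ribozyme-cleaved mRNA, confirming aggregates by western first. If the signal is in the pellet, you're discarding aggregates, so clear at only 500 to 800 g for five minutes.

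For a positive control, use an unmodified stalling reporter in an ltn1 deletion, with an ltn1 rqc2 double deletion as the negative. Tagged huntingtin 103Q in a [PIN+] strain is a good alternative.

Your 50 micrograms is reasonable, but try a series from 12 to 200, watching for clogging. Pre-wet the membrane in SDS buffer, use gentle vacuum and don't boil the samples. Compare 0.1% and 2% SDS washes, since some aggregates dissolve in the stronger one. If only the positive control is retained, the assay works, and pelleting followed by a western is better for finding less resistant aggregates.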